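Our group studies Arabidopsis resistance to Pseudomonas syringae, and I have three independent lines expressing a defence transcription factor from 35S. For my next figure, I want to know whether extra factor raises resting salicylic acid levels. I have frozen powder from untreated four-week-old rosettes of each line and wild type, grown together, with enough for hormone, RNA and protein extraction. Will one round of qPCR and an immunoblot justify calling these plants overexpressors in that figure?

The usual approach is to check expression once in healthy leaves, and its flaw is that the answer may not carry over to infected ones. Within about a day of Pseudomonas infiltration, 35S output can decrease, stay level or increase, while induction of the native gene can remove a line's transcript advantage. That matters when expression is checked in healthy tissue and the phenotype is measured after infection.

Your hormone measurements come from untreated rosettes, and the same powder will supply the expression data. No infection separates the two measurements, so your ordinary check is the right one.

1. Keep the powder frozen and divide each biological replicate into portions for salicylic acid, RNA and protein.
2. Run qPCR with primers that detect both native and transgenic transcripts. Include controls without reverse transcriptase, and normalise to reference genes that are stable across these genotypes.
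3. Divide each line's normalised level by the wild-type level, and report that ratio with its variation among replicates.
4. Run the immunoblot with an antibody that recognises both forms of the factor. Keep the signal unsaturated and normalise to total protein.
5. Measure salicylic acid per unit fresh weight and compare each confirmed line with wild type. Agreement among independent lines makes an insertion-site effect less likely.

If transcript and protein are elevated, describe the plants as overexpressing the factor in untreated four-week-old rosettes. This figure needs no mock infiltrations or infection time course.

Should you later test these lines for resistance, check expression again in the infiltrated leaves, against infected wild type, whenever you score the phenotype. Labs get mixed results under infection for unknown reasons, so you would need to measure your own construct's response. For the present question, go ahead with the powder you have.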